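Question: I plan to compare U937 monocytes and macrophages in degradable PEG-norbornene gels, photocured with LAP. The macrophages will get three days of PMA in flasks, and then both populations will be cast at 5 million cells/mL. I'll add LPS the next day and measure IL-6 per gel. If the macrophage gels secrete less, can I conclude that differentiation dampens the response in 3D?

Best answer: Your groups go through the same processing, but enter it in different biological states. Identical handling needn't do identical damage, because what a cell can withstand changes as it matures. Equal numbers going in can become unequal numbers alive.

If casting kills more of your macrophages, IL-6 per gel will fall, and you'll mistake missing cells for quiet ones. This can happen with THP-1: macrophages made on plastic can survive poorly through a photopolymerization that monocytes tolerate, possibly because they are more sensitive to radicals. Even there labs disagree, and for U937 it's only a suspicion.

The THP-1 default is to encapsulate monocytes, then differentiate them inside the gel with 200 nM PMA for 72 hours. Pilot that order beside yours, with untreated monocyte gels as controls, and count live and dead cells on days 1, 3 and 7. Check CD11b and CD68 too, since the dose may not transfer to U937. If differentiation in place works and survival is better, adopt it, and report IL-6 per viable cell.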